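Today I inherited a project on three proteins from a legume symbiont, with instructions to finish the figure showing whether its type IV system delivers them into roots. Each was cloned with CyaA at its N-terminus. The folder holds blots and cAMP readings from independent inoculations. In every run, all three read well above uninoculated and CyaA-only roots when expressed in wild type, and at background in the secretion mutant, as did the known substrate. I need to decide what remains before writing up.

My first question is whether reporter position could have distorted any verdict. It causes trouble by hiding delivery. Type IV signals usually sit at the C-terminus, yet some proteins are transported efficiently only with CyaA on that end, and proteins with a domain in common can differ. For a fresh screen I would make both fusions, and any negative from a single fusion would be unresolved even with good expression.

Here all three proteins are already positive, with the mutant and background controls in place. A reverse fusion could fail without undoing that evidence, so I can finish with the constructs I have.

1. I will match each reading to its strain, plasmid and harvest time, and confirm that it lies within the usable range of the assay or is marked as below detection.
2. I will inspect the blots for comparable full-length protein in wild type and mutant, so that the drop cannot be put down to lost expression.
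3. I will normalise all root samples in the same way and take background from the uninoculated and CyaA-only samples in the corresponding run.
4. I will average technical wells within each inoculation and treat the independent inoculations as my replicates.
5. I will plot wild type beside mutant for each protein, showing every replicate, with the known substrate and both background controls on the same axes.
6. I will state in the legend that CyaA was N-terminal and give the sampling time.
7. Provided those routine checks hold, I will write that the data support secretion-dependent delivery of all three proteins.

I will make no claim about where their signals lie, since nobody has mapped them. Nor will I rank native delivery efficiency from the heights of the bars, because the reporter may affect each protein differently. No new cloning is needed, and I can start the figure today.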